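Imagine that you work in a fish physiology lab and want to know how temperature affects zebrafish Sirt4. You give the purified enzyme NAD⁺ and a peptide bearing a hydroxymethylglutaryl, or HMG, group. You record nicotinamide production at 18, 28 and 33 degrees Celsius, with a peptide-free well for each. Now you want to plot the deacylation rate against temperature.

Calibrate that signal against actual peptide product at each temperature. Measure deacylated peptide by LC-MS against standards, divide by the blank-corrected nicotinamide released over the same interval, and multiply your rates by that fraction. Why bother? HMG peptide provokes Sirt4 into hydrolyzing NAD⁺ without finishing the job, and your peptide-free well never sees this happen. Acetyl peptide runs about one to one, but with HMG, expect perhaps four products per ten nicotinamides. That ratio is only loosely established and could shift with enzyme or temperature, which is why you measure yours.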